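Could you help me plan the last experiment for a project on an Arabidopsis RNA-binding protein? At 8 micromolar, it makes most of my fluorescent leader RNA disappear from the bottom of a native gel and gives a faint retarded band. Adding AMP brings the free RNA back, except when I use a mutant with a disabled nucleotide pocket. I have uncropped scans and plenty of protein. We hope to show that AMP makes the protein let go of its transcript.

AMP might simply stop protein and RNA from precipitating together. That would also need an intact pocket, so your mutant fits either explanation.

Start with those scans. Express free RNA, complex, wells and smear as fractions of the RNA-only lane, and count the remainder as lost. If AMP recovers lost or well-bound RNA without depleting complex, suspect improved solubility.

Then centrifuge your mixtures and run thermophoresis titrations with buffer, saturating AMP and a nonbinding analogue. If much material pellets, reduce protein or adjust salt first. Claim release only if AMP increases Kd well beyond replicate error and the analogue's shift.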